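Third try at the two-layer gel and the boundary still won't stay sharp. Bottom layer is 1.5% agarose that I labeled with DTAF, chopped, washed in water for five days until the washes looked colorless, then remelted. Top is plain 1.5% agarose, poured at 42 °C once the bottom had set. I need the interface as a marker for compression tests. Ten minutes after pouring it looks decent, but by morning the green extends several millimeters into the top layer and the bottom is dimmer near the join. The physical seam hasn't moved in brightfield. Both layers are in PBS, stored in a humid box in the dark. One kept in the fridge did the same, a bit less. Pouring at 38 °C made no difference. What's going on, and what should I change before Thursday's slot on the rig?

Most likely, leftover free dye is diffusing out of the bottom layer. Agarose can hold unbound dye through weeks of water washing, and colorless washes can still be strongly fluorescent. Several millimeters overnight fits a small molecule, as does the modest slowing in the fridge. The other candidate is short labeled agarose chains that never joined the network after remelting. The stationary seam argues against mixing during pouring.

To distinguish them, soak some chopped bottom layer in PBS for two hours and spin the liquid through a 3 kDa filter. Fluorescence that passes through indicates free dye, while mostly retained fluorescence indicates chains.

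For free dye, rinse the chopped gel well with acetone and dissolve it in DMSO, 20 mL per 10 g of original gel. Precipitate with acetone, soak overnight in 200 mL acetone, rinse with water then acetone, and air-dry for two days in the dark. If time is short, rocking 1 mm pieces in 50 volumes of 0.1 M bicarbonate, changed every hour or two for a day, then PBS overnight, may help. Either way, recast some and bleach a spot on a confocal. Recovery within ten minutes means mobile label remains.

For chains, cast the bottom layer first and soak it in several changes of PBS at 37 °C before overlaying, since each remelt frees more.

For Thursday, I'd also cast a set with plain agarose in both layers and 1 µm fluorescent carboxylated beads, at about 0.01% solids, in the bottom. They're too large to diffuse through the gel and let you track strain too. Check the boundary after a night's storage. If you can't get beads, pour the top about 30 minutes before testing and locate the seam in brightfield.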